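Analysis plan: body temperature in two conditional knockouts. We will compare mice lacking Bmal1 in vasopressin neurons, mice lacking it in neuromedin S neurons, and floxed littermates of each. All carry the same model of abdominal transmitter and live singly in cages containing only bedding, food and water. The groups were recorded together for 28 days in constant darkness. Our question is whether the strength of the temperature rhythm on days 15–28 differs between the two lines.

Compare the lines directly, using a standard chi-square periodogram of each animal's temperature on days 15–28. Apply the same bin size, period range and significance threshold throughout. Take peak height relative to the threshold as rhythm strength, and estimate each line's deficit against its littermates. Report the difference between those deficits with a 95% confidence interval, treating the mouse as the unit of analysis.

Such a comparison becomes unsafe when one line is scored by wheel running and the other by a home-cage measure, or when they are scored at different times. Both deletions can gradually abolish running rhythms while usually leaving weak rhythms in ordinary cages, so a difference in assay can pass for a difference between cell types. Findings vary among laboratories, and anyone extending this work to wheels should check late running records in their own animals.

Here no cage has a wheel, and all groups share one readout and one late window. No extra cohort or adjustment is required. Conclusions will be stated for temperature rhythms under this housing.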